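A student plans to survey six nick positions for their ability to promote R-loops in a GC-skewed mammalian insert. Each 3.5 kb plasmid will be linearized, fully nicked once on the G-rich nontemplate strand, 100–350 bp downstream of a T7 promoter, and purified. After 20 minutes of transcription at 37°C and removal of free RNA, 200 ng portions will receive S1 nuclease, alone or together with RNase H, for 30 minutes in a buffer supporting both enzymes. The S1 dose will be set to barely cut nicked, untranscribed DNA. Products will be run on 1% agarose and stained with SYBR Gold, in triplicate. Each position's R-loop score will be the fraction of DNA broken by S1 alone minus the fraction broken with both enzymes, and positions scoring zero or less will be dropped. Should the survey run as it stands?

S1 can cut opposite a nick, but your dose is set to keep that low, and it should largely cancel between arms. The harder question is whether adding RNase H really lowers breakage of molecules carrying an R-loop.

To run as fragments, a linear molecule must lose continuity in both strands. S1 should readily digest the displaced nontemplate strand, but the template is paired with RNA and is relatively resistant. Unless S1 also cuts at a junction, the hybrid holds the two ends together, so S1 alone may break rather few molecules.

Removing the RNA takes away that protection, and the template is safe again only if its DNA partner returns. In an intact R-loop the displaced strand is held at both ends, ready to zip back. Yours has a free end at the nick and is rich in G, so it could peel away and fold on itself, or be trimmed by S1. Either would leave bare template, and a dose that spares a nick need not spare a long gap.

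Reasoning thus shows that the score could be negative, but not how readily the flap reanneals. That has been found only by experiment on nicked templates, and for a narrow range of sequences. The flap often stays out, apparently paired with itself, and both enzymes together break more DNA than S1 alone. Your rule could therefore discard the best positions.

Do not run it with this score. Give 200 ng portions of transcribed and untranscribed DNA both enzymes together for 30 minutes, and score the broken fraction in the transcribed portion minus that in the untranscribed one. Include unnicked plasmid to show what the nick adds. Before dropping any position, check that the gain in breakage appears as a sharp fragment ending at the nick and a smear from the downstream side.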